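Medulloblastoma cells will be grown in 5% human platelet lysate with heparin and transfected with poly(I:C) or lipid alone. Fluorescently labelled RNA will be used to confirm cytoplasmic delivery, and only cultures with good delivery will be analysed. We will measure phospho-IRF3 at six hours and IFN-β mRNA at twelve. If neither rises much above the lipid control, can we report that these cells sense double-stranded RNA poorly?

Failed transfection is the obvious worry, but your delivery check covers it. I am more concerned that the reference cells are assumed to be resting while bathed in a biological extract. A switch that something else has already thrown moves little when you push it. Maltose-binding protein purified from mammalian cells can be closed before it meets any maltose, probably around a host molecule, and so seems unresponsive. Your lysate might similarly have engaged IRF3 in both groups, leading you to report a defect in cells that sense RNA perfectly well.

Platelet lysate can activate IRF3, IFN-β and MxA in glioblastoma cells, and signalling survives a reduction to 2.5%. Whether medulloblastoma cells behave alike needs testing, so please add these steps.

1. Divide the stock between lysate and 10% fetal bovine serum. Start with two or three passages, as the recovery time is unknown.
2. Compare untransfected cells at equal density in lysate, serum, and serum plus heparin.
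3. Blot phospho-IRF3 and phospho-STAT1, and measure IFN-β and MxA in three independent cultures, calculating all transcript levels against serum alone.
4. If lysate raises the baseline, repeat the transfection in serum once its baseline is low and stable.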